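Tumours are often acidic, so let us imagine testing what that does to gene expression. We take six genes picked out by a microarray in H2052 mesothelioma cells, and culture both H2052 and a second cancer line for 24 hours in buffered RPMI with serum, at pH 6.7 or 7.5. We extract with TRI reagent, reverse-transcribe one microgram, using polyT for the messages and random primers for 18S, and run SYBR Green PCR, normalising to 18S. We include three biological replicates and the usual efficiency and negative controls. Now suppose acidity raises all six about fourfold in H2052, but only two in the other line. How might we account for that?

We are most likely seeing a response that is partly shared and partly specific to the cell line. Cancer lines differ in their acid sensing, transcription factors and chromatin, and we chose these genes in H2052, so we should expect that line to respond most fully. Could acidity instead have lowered our 18S reference? It would have to fall about fourfold, yet we reverse-transcribe a fixed microgram of RNA, most of which is ribosomal, so 18S per reaction can change very little. We can therefore treat the two shared genes as candidates for a general response to acidity, and the other four as dependent on cellular context.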